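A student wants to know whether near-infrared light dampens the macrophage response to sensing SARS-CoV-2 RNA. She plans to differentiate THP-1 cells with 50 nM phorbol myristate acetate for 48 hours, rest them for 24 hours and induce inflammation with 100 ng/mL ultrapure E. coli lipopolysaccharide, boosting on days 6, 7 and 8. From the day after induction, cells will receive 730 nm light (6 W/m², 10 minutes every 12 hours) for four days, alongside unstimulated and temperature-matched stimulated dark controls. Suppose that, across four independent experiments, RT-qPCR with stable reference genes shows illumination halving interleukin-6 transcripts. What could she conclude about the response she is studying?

Most of her materials should do what she intends. Phorbol ester primes inflammatory signalling as well as differentiating the cells, but all groups share that history. Medium, phenol red and plastic absorb little at 730 nm, and each exposure delivers only 0.36 J/cm², so any warming should be slight and is covered by her temperature-matched controls.

The lipopolysaccharide matters much more. It activates TLR4, and the ultrapure grade is specifically cleared of contaminants that stimulate other receptors. Viral RNA is instead sensed by endosomal TLR7, TLR8 and TLR3, and by cytosolic RIG-I and MDA5. One could debate how well lipopolysaccharide mimics spike protein, which has been proposed to engage TLR4, but even a perfect match would not address her question about RNA. The pathways share NF-κB, so an effect of light might carry over. However, light could also act on TLR4 or its trafficking, and interleukin-6 transcripts cannot distinguish these possibilities.

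Repeated lipopolysaccharide also induces endotoxin tolerance. At 100 ng/mL over several days, this is likely to be substantial, and interleukin-6 is among the most affected genes. Because illumination starts a day after induction, a halving could reflect deeper tolerance or faster resolution, and says nothing about the initial sensing event.

She could conclude that 730 nm light halves interleukin-6 mRNA in THP-1-derived macrophages repeatedly stimulated through TLR4. She could not conclude that it dampens the response to SARS-CoV-2 RNA, because that response was never triggered. To test it, she should deliver GU-rich synthetic SARS-CoV-2 RNA fragments with a cationic lipid, including a carrier-only control and R848 or transfected poly(I:C) to confirm that the cells respond. She should illuminate around the time of stimulation and measure interferon-β and an interferon-stimulated gene alongside interleukin-6, keeping lipopolysaccharide as a comparison.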